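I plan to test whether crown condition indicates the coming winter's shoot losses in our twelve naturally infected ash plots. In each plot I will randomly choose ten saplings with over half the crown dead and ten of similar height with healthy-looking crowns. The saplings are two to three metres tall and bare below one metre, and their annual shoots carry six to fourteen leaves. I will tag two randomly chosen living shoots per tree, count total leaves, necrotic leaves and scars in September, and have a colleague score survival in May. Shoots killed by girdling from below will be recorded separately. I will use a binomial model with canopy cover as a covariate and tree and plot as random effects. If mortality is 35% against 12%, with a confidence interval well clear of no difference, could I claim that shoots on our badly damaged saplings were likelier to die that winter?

The wording of your claim matters here, because you are asking only whether crown condition predicts loss. Badly damaged saplings may be more susceptible, stand among more spores, or carry softer regrowth. Any of these might explain a difference, but none would make it untrue that their shoots died more often. The same goes for leaf number. A shoot with fourteen leaves offers the fungus more routes in than one with six, and your counts will let you explore that without having to settle it first.

Could the sampling manufacture the gap? You choose living shoots at random, so old dieback is not counted again and you cannot favour sickly shoots on sickly trees. Both groups occur in every plot at similar heights, with canopy cover in the model, which limits differences in site and exposure. Shoots above a metre escape low browsers, and deer would have similar access to both groups. Your random effects allow for the 480 shoots sharing 240 trees and twelve plots. Recording girdling separately will show how much loss began lower down, so you can state whether your percentages include it.

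The May scoring deserves a thought, since ash comes into leaf late and a living shoot can still be bare then. If damaged trees flushed later, judging by leaves alone would exaggerate their losses. However, shoots killed over winter generally have discoloured, shrivelled bark and dry buds, and your colleague will be close enough to read each tag. To create the entire gap, about a quarter of the surviving shoots on damaged trees would have to be mistaken for dead. That is implausible at arm's length, and the usual scratch for green tissue will settle any doubtful shoot.

So yes, with 35% against 12% and that interval, you could confidently say that shoots on your badly damaged saplings were likelier to die that winter, roughly three times as likely in these plots. The size of the difference may change in other years, but I would run the study as you have designed it.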